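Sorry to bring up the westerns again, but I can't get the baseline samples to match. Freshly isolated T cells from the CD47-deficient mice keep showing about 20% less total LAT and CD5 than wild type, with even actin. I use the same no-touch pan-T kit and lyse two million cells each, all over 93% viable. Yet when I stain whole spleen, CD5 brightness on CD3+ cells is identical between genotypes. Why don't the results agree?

Your knockout preps probably contain fewer T cells. CD47-deficient spleens can carry extra immature NK cells, which lack the CD49b, CD11b and B220 that many kits target. Erythroid precursors can also escape. Both contribute actin but little LAT or CD5, whereas your CD3 gate excludes them.

1. Stain both purified preps for CD3, NK1.1 (NKp46 in BALB/c), CD122, CD45, CD71, Ter119 and c-Kit. Purity of 76% versus 95% would explain the whole gap.

2. If purity differs, sort the T cells or add biotinylated anti-NK1.1 (which also removes NKT cells) or anti-CD71, depending on the contaminant, to a streptavidin-based kit. Treat both genotypes identically, recheck purity and reblot. Red cell lysis won't reliably remove nucleated precursors.

3. If purity matches, compare intracellular LAT and total CD5 by flow within CD3+ cells, and blot a dilution series with total protein normalisation, since saturated actin easily hides a 20% loading difference.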